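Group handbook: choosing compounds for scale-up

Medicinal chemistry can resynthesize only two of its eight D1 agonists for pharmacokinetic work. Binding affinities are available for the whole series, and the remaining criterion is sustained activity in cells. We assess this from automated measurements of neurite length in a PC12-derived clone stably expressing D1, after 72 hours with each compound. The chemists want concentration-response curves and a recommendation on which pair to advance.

Keep D1 blocked until the assay begins, then remove the blocker and test every compound with the cells' dopamine depleted. This host releases dopamine, which apparently drives outgrowth through the added receptor even in a selected clone. Subtracting an ordinary vehicle value cannot recover the lost response range, so a useful partial agonist could be discarded as inactive.

1. Maintain cultures with 10 µM haloperidol, ideally from transduction onward. Despite its D2 preference, it blocks D1 at this level. Use collagen I and RPMI containing glutamine, 10% horse serum and 5% fetal bovine serum.
2. Pilot the wash count and any reserpine pretreatment, aiming for healthy cells, little background and strong stimulation.
3. Seed with haloperidol present, so that neurites do not start during attachment.
4. Wash thoroughly one day later. Carryover would make compounds look less potent.
5. Supply 10 µM reserpine to compound and vehicle wells for the entire incubation. It prevents vesicles from loading dopamine, and without it background growth restarts.
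6. Add the dilution series, with 10 µM SKF81297 in separate wells. This control should restore neurites within 48 hours, showing that toxicity does not explain the low baseline.
7. At 72 hours, calculate response = length per cell (reserpine + compound) − length per cell (reserpine + vehicle), and fit the curves.
8. Verify the background's source, since self-stimulation is inferred from pharmacology. Untreated D1 cells should have more neurites than parental cells, and reserpine or SCH-23390, each alone at 10 µM, should suppress the excess. Suppression by SCH-23390 only suggests residual dopamine or constitutive activity.
9. Confirm the expected pathway. Restored growth should be sensitive to MEK inhibition (10 µM U0126) and resistant to PKA inhibition (30 µM H89).
10. Shortlist compounds by reproducible potency and maximum response. These conditions come from one line at single doses and are unvalidated for potency ranking, so check the order in a host that makes no dopamine before committing to two.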